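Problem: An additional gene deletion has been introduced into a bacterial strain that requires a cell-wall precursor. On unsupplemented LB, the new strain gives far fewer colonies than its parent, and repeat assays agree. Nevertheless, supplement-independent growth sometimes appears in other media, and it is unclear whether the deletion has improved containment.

Likely cause: LB can miss escapees, probably because their fragile walls rupture. Both the low frequency and the apparent improvement may depend on the medium.

Remedy: Plate the same washed cultures of both strains on LB and on brain-heart infusion agar containing final concentrations of 100 g/L sucrose and 5 mM magnesium sulfate. Include supplemented plates for viable counts. Count until numbers plateau, and confirm colonies on their original selective medium. Compare escapees per viable cell within each medium, with confidence intervals, and base containment claims on the highest frequency.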